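Can forgetting improve a memory score? It can when people are credited for calling an altered picture "new". Those who notice the alteration give that answer, but so do those who cannot bring the original to mind.

Brain imaging has its own version. A signal that stays high during repeated stimulation is taken to show little adaptation, yet it also stays high when the dip following each response is shallow. In each case two processes move one number, and only one is named in the conclusion.

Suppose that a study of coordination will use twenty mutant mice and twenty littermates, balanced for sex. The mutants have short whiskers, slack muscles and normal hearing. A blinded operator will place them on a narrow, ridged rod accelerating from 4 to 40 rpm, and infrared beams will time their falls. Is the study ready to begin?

The two processes here are keeping pace and being carried round while clinging. The beam cannot tell them apart, any more than "new" distinguishes noticing from forgetting. If slack muscles curtail clinging, controls will stay on longer and the mutants will be labelled uncoordinated, perhaps wrongly.

The study needs fuller scoring first. Ending trials at the first passive rotation will not do, because a real genotype difference can lie mainly beyond it. Record that moment, count rotations, and time the eventual fall in the same trial. A deficit before rotation fits poor coordination, and one afterwards suggests poor holding on. Call walking unaffected only if its confidence interval excludes a meaningful loss.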